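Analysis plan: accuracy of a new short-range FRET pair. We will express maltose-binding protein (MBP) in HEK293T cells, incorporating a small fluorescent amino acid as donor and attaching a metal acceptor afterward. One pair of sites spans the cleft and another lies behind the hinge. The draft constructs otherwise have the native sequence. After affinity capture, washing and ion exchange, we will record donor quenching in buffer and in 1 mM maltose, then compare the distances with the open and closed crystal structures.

Add W340A to every construct and raise maltose to 10 mM. Wild-type MBP from these cells can arrive closed, apparently holding a host ligand through washing and ion exchange. Our buffer sample would then misreport the open distances by the entire motion, several ångströms. Evidence for this carryover is limited and the ligand is unidentified, so we will run a wild-type pocket alongside.

The mutation weakens the maltose Kd from about 2 µM to 280 µM. Since occupancy = [L]/(Kd + [L]), 1 mM fills 78% of sites and 10 mM fills 97%. We will confirm the plateau by titrating labeled protein.

In each state, we will calculate E = 1 − Q/Q₀, where Q is donor fluorescence with acceptor divided by that without, and Q₀ is the same ratio for a construct lacking the acceptor site. Distances will follow from E = 1/[1 + (r/R₀)⁶].

The buffer sample will count as open only if maltose raises E across the cleft and lowers it behind the hinge, saturably and by roughly the predicted amounts.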